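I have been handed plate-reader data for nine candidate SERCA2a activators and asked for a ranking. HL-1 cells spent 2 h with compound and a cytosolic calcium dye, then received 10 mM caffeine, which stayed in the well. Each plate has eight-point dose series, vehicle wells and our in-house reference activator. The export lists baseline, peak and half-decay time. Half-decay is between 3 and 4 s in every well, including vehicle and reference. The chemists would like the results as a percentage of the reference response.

Before I call any compound 100%, I want to know that its peak reflects stored calcium. That becomes doubtful when a standard also slows calcium clearance. CDN1163 can do this in HL-1 cells after a 2 h incubation, stretching half-decay from a few seconds to tens of seconds. With caffeine holding RyR2 open, the decay mainly reflects Na⁺/Ca²⁺ exchange, so such slowing suggests a second action that might inflate the peak and make other compounds look weak.

The half-decay column settles that here. Reference and candidate wells all clear calcium as quickly as vehicle wells, at every dose. There is no slowing to inflate the standard, so I can use the scale the chemists asked for.

1. I will calculate ΔF = peak − baseline for each well.
2. I will check that the reference raises ΔF above vehicle on each plate, which shows that the cells responded.
3. I will calculate percent of reference response as 100 × (ΔF − mean vehicle ΔF) / (mean reference ΔF − mean vehicle ΔF), using controls from the same plate.
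4. I will plot that score against dose, with the spread of the replicates, and fit the curves. No dose needs to be set aside for its decay.
5. I will rank the nine compounds by maximal response and EC₅₀. A curve that never plateaus gets no EC₅₀, and any bell-shaped curve will be reported separately.

A taller peak with ordinary decay supports greater store loading, and that is how I will describe the hits. As with any cell screen, it does not prove direct action on the pump. I will suggest testing the leaders for thapsigargin-sensitive ATPase activity in cardiac microsomes, bearing in mind that potency and order may differ there. The ranking can go out as percent of reference.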